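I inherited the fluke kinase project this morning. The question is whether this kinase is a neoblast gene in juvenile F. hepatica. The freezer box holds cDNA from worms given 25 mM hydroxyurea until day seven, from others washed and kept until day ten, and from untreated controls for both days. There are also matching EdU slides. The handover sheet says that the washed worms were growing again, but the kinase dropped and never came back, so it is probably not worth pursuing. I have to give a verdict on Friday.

Why should it have come back? Growth can restart after a week at that dose while EdU-positive nuclei remain rare, so staying down is just what I would predict for a neoblast transcript. That prediction rests on little evidence, which makes the slides my first job.

I will count them, run nanos and argonaute, and divide everything by the same-day controls. If the kinase fell with the markers, and they and EdU are still low, I will keep it. I can only hold the missing rebound against it if proliferation really returned.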